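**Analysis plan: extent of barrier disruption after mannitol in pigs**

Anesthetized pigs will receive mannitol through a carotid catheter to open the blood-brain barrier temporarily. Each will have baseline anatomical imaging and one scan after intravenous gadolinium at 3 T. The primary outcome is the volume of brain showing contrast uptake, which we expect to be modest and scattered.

We will segment enhancement on T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE, TR 700 ms, TE approximately 6.4 ms), then multiply voxel count by voxel volume. This sequence attenuates flowing blood, limiting the circulating gadolinium counted as uptake. MPRAGE could mask weak uptake, while FLASH, despite its flatter background, would admit bright vessels. Residual veins will be excluded by three-plane review.

Because reported performance is uneven, pilot sessions will include gradient echo in alternating order to check vessel suppression and contrast-to-noise ratio in our pigs.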